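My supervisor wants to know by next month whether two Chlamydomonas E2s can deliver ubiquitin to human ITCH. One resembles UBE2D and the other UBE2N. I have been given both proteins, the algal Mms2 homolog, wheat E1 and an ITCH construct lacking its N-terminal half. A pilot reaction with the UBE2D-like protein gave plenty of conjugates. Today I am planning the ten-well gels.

Ordinarily I would drop each ingredient in turn and credit any E2-dependent smear to transfer. But that takes away the protein and its chemistry together, and a clipped HECT ligase can smear with an E2 variant that cannot be loaded. Support for this is thin and concerns HUWE1, so I'll have to find out about ITCH myself.

I'll order catalytic cysteine-to-alanine versions today, purify them like the originals, and check that they fold but won't load. Each goes beside its wild type at the same concentration, even if that costs a dropout well.

Meanwhile I can test loading without ITCH or Mms2. That takes 2.5 µM E2, 300 nM E1, 20 µM ubiquitin, 5 mM ATP and magnesium, for ten minutes at most at room temperature. I'm looking for an extra 8.5 kDa that survives only in nonreducing sample buffer.

Loading plus a smear confined to wild type means delivery. If a mutant smears, I'll withhold judgment and lower the time and concentrations.

The UBE2N-like protein gets ligase reactions with and without Mms2. I'll keep 17 kDa on the gel and check for free chains and monoubiquitination before scoring it negative.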